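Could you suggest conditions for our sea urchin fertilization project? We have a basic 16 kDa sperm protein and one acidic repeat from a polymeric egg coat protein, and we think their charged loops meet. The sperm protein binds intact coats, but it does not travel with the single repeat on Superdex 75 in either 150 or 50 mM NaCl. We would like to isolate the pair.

Go down to 5 mM NaCl in 20 mM HEPES, pH 7.2, for dialysis, mixing and running, provided both proteins stay soluble. One repeat lacks the coat's avidity, and even 10 mM salt may screen its attraction too strongly. That boundary is poorly established, so test higher concentrations afterward.

Let unbound sperm protein adsorb to the column if it does. Look for both bands eluting together, using each protein alone for comparison. Then check for resin artifacts by native mass spectrometry in about 5 mM ammonium acetate. Relevance in seawater will need separate evidence.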